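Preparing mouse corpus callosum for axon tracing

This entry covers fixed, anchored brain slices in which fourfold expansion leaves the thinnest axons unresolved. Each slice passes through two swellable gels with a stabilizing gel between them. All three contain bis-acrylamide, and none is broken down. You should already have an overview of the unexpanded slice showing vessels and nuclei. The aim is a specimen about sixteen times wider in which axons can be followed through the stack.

Steps 2 and 6 are the ones to protect when time is short. A solid gel looks finished, but it holds pendant vinyl groups from bis that reacted only once. Simply casting into it lets the new chains attach to the old, which is expected to impede uniform swelling.

1. Embed in acrylamide/acrylate with about 0.075% bis, denature, and expand in water. Denaturation loosens the tissue enough to follow the gel to about fourfold.
2. Incubate for 2.5 hours at 37 °C, gently rocking, in 0.2% APS plus 0.2% TEMED in pure water. Radicals consume the pendant groups, which washing cannot extract. Include no monomer, or you will grow chains from them.
3. Wash in water for 30 minutes at 37 °C, then for 30 at room temperature. Carried-over initiator could set the next mixture before it penetrates.
4. Immunolabel if required, then return to water, because staining buffer contracts the gel.
5. Cast uncharged acrylamide throughout the piece. Without this brace, expect it to shrink by about half in the final monomer solution.
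6. Repeat steps 2 and 3, because the brace has pendant groups too. Inspect the fluorescence, as radicals can harm dyes.
7. Infiltrate the second swellable mixture, polymerize it, and expand in water to gain the remaining enlargement.
8. Compare landmark distances recorded at every stage. Total expansion is the factor retained at the last setting multiplied by the swelling afterward. Loss during soaking points to weak stabilization. Weak final swelling points to bonded networks, too much bis or poor acrylate. Test the radical treatment before lowering bis, since softer gels can become unstable.

Some intact-gel recipes succeed without this treatment, and its individual effect is not well measured. For each new recipe, omit it from an adjacent slice and compare registered images for scale, deformation and axon continuity.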